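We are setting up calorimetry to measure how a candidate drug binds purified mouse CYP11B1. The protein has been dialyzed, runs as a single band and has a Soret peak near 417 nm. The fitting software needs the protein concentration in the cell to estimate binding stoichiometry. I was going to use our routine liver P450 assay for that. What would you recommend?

Quantify a spare aliquot in its ferric state. Add 400 µM 11-deoxycorticosterone, check for a clean shift to about 392 nm that further steroid cannot increase, and calculate stock µM as A393 × dilution / 0.096 (1 cm path). This coefficient is generic, and inactive heme can contribute.

Your routine CO assay risks undercounting protein and overstating stoichiometry, since dithionite incompletely reduces even substrate-saturated CYP11B1. Replacing substrate with 5 mM Cymal-5 can solve that, but test it on your mouse protein: absolute spectra must show a 448 nm CO peak with no 392 or 420 nm remnants.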